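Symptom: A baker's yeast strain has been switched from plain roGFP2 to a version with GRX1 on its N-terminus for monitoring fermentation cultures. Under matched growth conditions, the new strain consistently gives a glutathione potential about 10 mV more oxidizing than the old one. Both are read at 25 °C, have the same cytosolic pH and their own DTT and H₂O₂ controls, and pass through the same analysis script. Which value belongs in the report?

Likely cause: The script probably gives both sensors one midpoint. Catalysis cannot shift an equilibrium, but fusing on a domain can change the protein that forms the disulfide. GRX1-roGFP2 has a midpoint near −290 mV, so treating it like free roGFP2 produces an offset of this size and direction.

Remedy: Assign −278 mV to the plain sensor and −290 mV to the fusion. Using each strain's oxidized fraction, recalculate E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7). Report the recalculated potentials with their midpoints and pH. Changes measured within one strain stay the same, because the offset cancels.

Confirmation: The fusion value has limited support, and a different linker needs its own measurement. Equilibrate both purified proteins for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0, taking −323 mV as the standard potential, and fit each midpoint. Expect the fusion curve to lie further negative. If the strains still disagree, check that both readings fall within roughly 10–90% oxidation before considering a biological difference.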